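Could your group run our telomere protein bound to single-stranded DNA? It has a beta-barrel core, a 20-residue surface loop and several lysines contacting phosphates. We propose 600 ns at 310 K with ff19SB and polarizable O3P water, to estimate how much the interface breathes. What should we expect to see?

Your plan measures small natural movements using separately developed solvent and protein models. Where such parts are poorly matched, marginal structure can dissolve, and its early loss resembles breathing. Your surface loop could loosen and take DNA contacts with it, exaggerating the interface's mobility.

We would suspect that outcome, though we can't promise it for DNA. In RNA complexes, O3P with ff19SB/OL3 can disorganize proteins within hundreds of nanoseconds, beginning at loops and termini, probably because attraction to water and internal attraction are out of proportion. Compact complexes may survive.

We suggest fixed-charge production, with about four 500 ns replicas each of ff19SB in OPC and ff14SB in SPC/E before extending. OPC can itself erode a protein-RNA interface over microseconds, so we would follow contacts continuously. Any extra motion in O3P would need checking against both sets, by protein-only RMSD and direct inspection of the loop, before we called it breathing.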